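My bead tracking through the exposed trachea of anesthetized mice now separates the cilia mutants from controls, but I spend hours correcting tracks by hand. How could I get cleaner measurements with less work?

I'd start with fewer beads and a steadier image, then let the software reject bad tracks instead of repairing them. Most hand correction comes from beads crossing paths or jumping with each breath, and you only need short, reliable segments to measure speed.

- Dilute the beads until their spacing is at least five times their movement per frame, trying a five- to tenfold dilution first. Sonicate to break up clumps and use the smallest volume you can, since pooled liquid lets beads drift.
- If you only need ciliary transport, add beads and image at 37°C immediately after euthanasia by anesthetic overdose, with a consistent delay. Cilia keep beating, and you remove both breathing motion and airflow, which can move mucus in mutants and understate their defect. The airflow effect isn't seen in every lab, so check in a few mice that controls keep their speed and whether mutants slow further. Don't pool these with live recordings.
- Support the head and neck and keep the trachea level, warm and moist. In live mice, hold the anesthetic and its depth consistent because they affect both breathing and transport.
- Record 30 to 60 seconds at about 10 to 20 fps, with exposures short enough to avoid streaks. Lower magnification helps keep beads in focus.
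- Register the movie to the cartilage rings or other tissue landmarks, since registering on the beads can subtract real transport.
- In Fiji's TrackMate, use the LoG detector and try the Kalman tracker, which suits steady, directed movement. Allow gaps of about two frames and discard tracks shorter than a second.
- Report net velocity toward the larynx and the fraction of beads moving, summarized per mouse. Frame-to-frame speed turns jitter into apparent transport, and filtering out slow beads would remove your mutant phenotype.

To see what to fix first, look at where one bad movie fails. Errors in time with breathing point to motion, swapped identities to crowding, and vanishing beads to focus.

If tracking is still messy, make kymographs along the tracheal axis. Moving beads give sloping lines, breathing shows up as a regular wobble, and reading the slopes takes minutes. Particle image velocimetry is better when beads travel in dense rafts.

Your hand-corrected movies are an ideal test set. Tune the settings on a few from each genotype, confirm agreement on the others, then lock them and run everything in batch, with just a quick blinded look at each overlay.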